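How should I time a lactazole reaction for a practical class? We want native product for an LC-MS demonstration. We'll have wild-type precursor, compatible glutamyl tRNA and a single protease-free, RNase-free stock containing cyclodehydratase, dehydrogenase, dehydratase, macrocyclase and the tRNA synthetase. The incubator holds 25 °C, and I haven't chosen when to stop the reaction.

Most people would worry about enzymes degrading the peptide or tRNA during a long incubation, but your stock is free of those contaminants.

Long reactions can also carry an intermediate beyond the wanted state, provided that it sits waiting for the next step. With macrocyclase withheld, azole-bearing lactazole precursor is dehydrated at all five free serines and ends up mainly as Dha4-lactazole, 18 Da light. If dehydratase and macrocyclase arrive together after the azoles, it ends up 18 Da heavy.

Both errors require staged additions. Your single stock delivers every enzyme at the outset, which gives native product even overnight. Use 1–2 µM of each enzyme, 10 µM tRNA, glutamate and Mg-ATP, and leave it until morning.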